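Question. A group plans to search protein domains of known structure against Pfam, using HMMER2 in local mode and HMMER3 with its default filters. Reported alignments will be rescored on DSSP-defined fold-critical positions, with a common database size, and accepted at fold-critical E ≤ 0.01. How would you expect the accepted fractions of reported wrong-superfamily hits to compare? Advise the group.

Model answer. The design applies an identical threshold downstream of two different selection procedures. The share of errors that passes any threshold depends on which errors were reported in the first place, and on how they were scored. Calling both outputs E-values does not make those shares equal.

The relevant known case is HMMER2 in glocal mode. Its rescored false hits look less significant than HMMER3's, probably in part because HMMER3 reports only prefiltered, high-scoring fragments. Here both programs align locally, which removes one difference but leaves those in filtering and score statistics. It is reasonable to suspect that HMMER3 will again pass the larger fraction. However, the cause has not been isolated, so neither direction nor size is assured. Assuming equality risks giving the same confidence to hits screened with very different stringency.

The group should determine a cutoff empirically for each program. HMMER3 requires one roughly 100 to 1,000 times stricter than HMMER2 glocal, but that factor cannot be borrowed for local mode. They should match each superfamily to all its models, define other hits as negatives, and calculate the fraction of each program's reported negatives passing over a range of cutoffs. Separated curves would establish a gap, and overlapping ones would justify a shared value. They should then choose cutoffs giving the same rate, such as 1%, report the counts as well, and verify error rates and sensitivity on superfamilies excluded from calibration.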